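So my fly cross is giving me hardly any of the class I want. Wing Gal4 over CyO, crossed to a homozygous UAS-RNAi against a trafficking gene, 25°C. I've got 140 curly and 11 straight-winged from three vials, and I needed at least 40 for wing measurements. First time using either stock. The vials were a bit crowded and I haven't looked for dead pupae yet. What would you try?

Most likely the knockdown is killing your straight-winged class. You'd expect half, and crowding alone rarely gives 11 out of 151. Many wing drivers also express in other tissues, where losing a trafficking gene can be lethal.

Check the old vials today. Dead pupae or pharate adults support late lethality, while clean, empty cases suggest earlier death. Keep scoring for several more days in case the class is just delayed, and look for flies stuck in the food.

Then set these up together:

- Repeat the cross at 18°C and 22°C to weaken Gal4, with six vials each, about five virgins per vial, and flips every two days. Allow about 19 days at 18°C.
- Cross the driver to a control RNAi at the same temperatures and at 25°C. A shortage of straight wings here implicates the driver chromosome. These also provide matched controls, since temperature and density both affect wing size.

If cooling doesn't help, use tub-Gal80ts and shift from 18°C to 29°C in third instar, or try a more restricted driver. A second, nonoverlapping RNAi would check for off-target effects.

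I wouldn't simply scale up at 25°C, because rare survivors may have the weakest knockdown. When you measure, keep the sexes separate.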